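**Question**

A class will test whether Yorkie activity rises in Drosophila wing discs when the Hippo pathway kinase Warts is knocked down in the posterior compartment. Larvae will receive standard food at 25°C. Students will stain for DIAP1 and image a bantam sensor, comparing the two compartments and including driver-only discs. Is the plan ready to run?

**Model answer**

The plan reads a regulator through downstream products, which can mislead if the treatment changes those products separately. Gut organoids from microbially colonized animals, for example, may look poor at exporting a dye merely because they make it fluorescent faster. In wing discs, TOR hyperactivation lowers DIAP1 and bantam together without detectable Yorkie inhibition, so TOR experiments need transcriptional reporters, backed by enhancer occupancy.

That problem requires a route around Yorkie. This class is removing the kinase that directly restrains Yorkie, and both targets remain useful readouts when the Hippo pathway itself is manipulated.

The plan is ready. Students should use matched imaging settings and expect stronger posterior DIAP1 staining with a dimmer sensor, since bantam represses it. They can read that result as increased Yorkie activity.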